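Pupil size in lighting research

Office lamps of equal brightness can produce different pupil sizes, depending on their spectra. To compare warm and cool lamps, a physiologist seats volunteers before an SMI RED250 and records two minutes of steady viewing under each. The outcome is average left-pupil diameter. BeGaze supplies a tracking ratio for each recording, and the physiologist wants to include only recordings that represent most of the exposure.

Selection should rest on the left eye's actual samples. If a volunteer slumps and the camera loses that eye, SMI may label the entire interval a blink, apparently however long it lasts. Blink time does not reduce the tracking ratio, so a recording can look almost complete while lacking 40 of its 120 seconds.

Export timestamps, diameters and event labels for both eyes. Before interpolation or smoothing, tally left-eye samples with a positive diameter and no blink label. Dividing by the sampling rate gives measured seconds, and dividing again by 120 gives coverage. Reject recordings with poor coverage or, as an initial rule, any blink exceeding 5,000 ms. Discard 100 ms on each side of blinks, finish cleaning and tally again for usable seconds. Report exclusions by rule and the median and minimum of both times.

Evidence on the usual size of this error is sparse. Compare coverage with the ratio in your own recordings, inspect both eyes' traces for long or one-eyed gaps where they differ, and adjust the limits accordingly.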